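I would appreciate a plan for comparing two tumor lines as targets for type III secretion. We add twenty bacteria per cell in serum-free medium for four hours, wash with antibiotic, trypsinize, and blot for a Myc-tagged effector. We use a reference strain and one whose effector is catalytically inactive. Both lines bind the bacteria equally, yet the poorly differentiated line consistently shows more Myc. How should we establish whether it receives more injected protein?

Most people would first divide the band by cell-associated colony counts. Those counts, however, combine bacteria on the surface with bacteria inside. Lines that bind equally can differ severalfold in uptake, even of a species considered extracellular. Effector within internal bacteria, or secreted by them, escapes trypsin and could account for your whole difference. The priority is to count the two populations separately.

1. Set up chamber slides alongside the blot, using serum-free medium, twenty bacteria per cell, and four hours. Include an earlier sample, before the cells round up.
2. Apply an antibody against the bacterial surface while host membranes are intact. Then fix, permeabilize, and label every bacterium with a different fluorophore. Those showing only the later label are internal. Stain Myc and actin too.
3. Record internal and external bacteria for roughly 150 cells per condition, spread over independent infections. Look for Myc concentrated around internal bacteria, which suggests secretion from within.
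4. Work out three ratios between the lines: Myc signal, internal bacteria per cell, and external bacteria per cell. Suspect uptake if Myc follows the internal ratio. Dividing by external counts still leaves the internal contribution in the band.
5. Repeat the blot and counts for each strain and treatment, because effector activity can itself change uptake. Plot signal against internal counts, and see whether the bands converge wherever uptake does.
6. Assay modification of a host substrate by the active effector. A darker band with less modification warns that the protein may not be reaching its target.

If uptake is minimal or matched, an injection difference is a fair reading. If signal rises with uptake, describe greater cell-associated effector alongside greater internalization. That relationship is only a correlation. It provides no correction factor, cannot show how much effector remains inside bacteria, and leaves an additional injection difference possible.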